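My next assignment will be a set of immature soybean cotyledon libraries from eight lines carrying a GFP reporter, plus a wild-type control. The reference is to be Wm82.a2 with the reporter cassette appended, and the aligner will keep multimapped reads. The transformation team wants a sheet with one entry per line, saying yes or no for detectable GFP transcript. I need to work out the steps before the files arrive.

The tissue, annotation and mapping settings ring a bell. This is the combination in which ribosomal DNA segments, annotated as ordinary genes, slip through differential expression filters and can fill a quarter to a third of one side of the list. If I were totaling changed genes or dividing them among functions, I would find those segments by sequence and give the counts with and without them.

The sheet, though, has only a yes or no for GFP. That is a presence call on a single transcript unrelated to rRNA. There will be no list of hits to inflate and no percentages to distort, so the standard workflow fits.

I'll do the normal read quality checks, make sure the cassette is in the index, and align. Then I'll look at depth and coverage along the GFP coding region in each line, using the wild type to judge background. Lines with reads across the reporter clearly above that background get a yes, and adequately sequenced lines without them get a no.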